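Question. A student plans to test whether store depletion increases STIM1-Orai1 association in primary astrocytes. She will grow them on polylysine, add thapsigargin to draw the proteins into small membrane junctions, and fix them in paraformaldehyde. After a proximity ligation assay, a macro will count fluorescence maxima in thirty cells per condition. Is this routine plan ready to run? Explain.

Model answer. The treatment concentrates molecules in small spaces, while the analysis gives every object a value of one. Wherever units come too close to be distinguished, a detector registers fewer, bigger objects. RNA-loaded magnetic beads illustrate this: they can clump in pure water, and a particle sizer then reports large particles although no bead has grown.

Here the amplification products correspond to beads, and the spots to clumps. If new pairs form beside old ones, their products could fuse in the image, and she might wrongly conclude that association is unaffected. That explanation is untested. However, in SH-SY5Y cells spots can enlarge while their number stays flat. Some labs do find more spots, and the disagreement is unexplained, so for astrocytes this is a suspicion to check.

The plan needs a pilot, because a steady count would not establish steady association. She should amplify stimulated, unstimulated and single-antibody controls for the same time and collect unsaturated images. Maxima carry no size information, so she should use Fiji's Analyze Particles, with one threshold and no watershed splitting, to obtain count, area and intensity. The measure that most consistently distinguishes stimulated from unstimulated cells should be fixed as her primary readout before the main experiment.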